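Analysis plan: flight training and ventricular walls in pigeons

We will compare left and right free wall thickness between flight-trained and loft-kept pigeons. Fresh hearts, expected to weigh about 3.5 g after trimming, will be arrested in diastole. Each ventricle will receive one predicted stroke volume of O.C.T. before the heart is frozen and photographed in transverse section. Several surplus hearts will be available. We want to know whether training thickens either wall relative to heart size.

The fill will be amended to half the predicted stroke volume. A full stroke volume sounds physiological, but in excised bird hearts it can rupture the right ventricular wall at freezing, which would cost us one of our two outcomes.

Each ventricle will receive 0.5 × 0.175 × M^1.05 mL, where M is the blotted mass in grams without atria, outflow tract or fat. For a 3.5 g heart, this is about 0.33 mL.

As no fill is established for pigeons, the surplus hearts will go first, with the right wall inspected before freezing and after cutting. A tear before freezing will prompt a smaller injection and a search for dissection damage. For a tear seen only afterwards, we will first try less medium. If cavities collapse, we will exclude leaks before adding more.

We will cut in 500 micrometre steps and analyse the two most apical consecutive sections showing the right atrioventricular valve. Ten readings per free wall per section will be averaged and divided by 2 × √(A/π), where A is total section area. The fraction that gives intact walls and clear cavities will be used for both groups.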